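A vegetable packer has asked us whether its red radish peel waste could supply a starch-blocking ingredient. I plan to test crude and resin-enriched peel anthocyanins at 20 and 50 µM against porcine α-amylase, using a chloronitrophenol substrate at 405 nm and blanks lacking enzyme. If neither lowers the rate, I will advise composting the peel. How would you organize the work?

Before rejecting the peel, take any preparation that fails to lower the rate to an isothermal titration calorimeter. Black carrot extract can look inactive in your assay, blanks included, and still inhibit by calorimetry at 100 µM. Radish need not behave that way, but you risk discarding a useful ingredient.

Verify the anthocyanin content, then load roughly 1 mM substrate at 37 °C, with and without 100 µM anthocyanin. Give one enzyme injection, reaching about 5 nM, and wait for baseline. Look for weaker initial power and a drawn-out reaction. Run cyanidin-3-glucoside with dose, enzyme, substrate and pH matched, to rank your samples at that dose.

For the plates, keep your doses and allow an hour's equilibration at assay pH. Findings are inconsistent across labs, so test your own material by reading 0–35 µM chloronitrophenol with and without it, at working concentration and equal pH. If the slope shifts, converting rates with the new slope may help, but do the calorimetry regardless.

Advise composting only if both preparations fail there too.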